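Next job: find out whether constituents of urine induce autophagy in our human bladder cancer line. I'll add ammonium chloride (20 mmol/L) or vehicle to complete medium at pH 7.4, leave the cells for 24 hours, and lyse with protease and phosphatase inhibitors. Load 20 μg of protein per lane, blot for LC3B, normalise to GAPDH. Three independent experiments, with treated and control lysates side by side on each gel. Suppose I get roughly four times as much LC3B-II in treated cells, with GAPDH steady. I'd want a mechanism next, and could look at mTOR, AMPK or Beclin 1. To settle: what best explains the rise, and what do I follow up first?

The amount of LC3B-II reflects both its formation on autophagic membranes and its destruction in lysosomes. Reading a treated-to-control ratio as induction assumes that destruction is equal in both cultures and cancels out. GAPDH corrects for loading but cannot test that assumption.

Here the treatment itself changes destruction. At pH 7.4, roughly 2% of ammonium is present as ammonia, which crosses membranes, takes up protons in lysosomes and raises their pH. Indeed, 20 mmol/L ammonium chloride is a standard way to inhibit lysosomal degradation, and neutral medium does not prevent this. Cutting clearance to a quarter could give a fourfold rise with no extra formation, which is entirely plausible over 24 hours. Ammonia can also stimulate autophagy, particularly at low millimolar concentrations, but this blot cannot reveal that contribution.

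The best explanation is therefore LC3B-II accumulation through impaired lysosomal clearance, and flux should be tested before mTOR, AMPK or Beclin 1. Compare vehicle and ammonium chloride, each with and without saturating bafilomycin A1 for the final two to four hours, alongside p62 and a lysosomal acidity probe. Bafilomycin should raise LC3B-II in controls but add little in treated cells, which should show reduced acidity and probably more p62. Include lower ammonium doses, where a larger bafilomycin-dependent increment than in controls would support induction.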